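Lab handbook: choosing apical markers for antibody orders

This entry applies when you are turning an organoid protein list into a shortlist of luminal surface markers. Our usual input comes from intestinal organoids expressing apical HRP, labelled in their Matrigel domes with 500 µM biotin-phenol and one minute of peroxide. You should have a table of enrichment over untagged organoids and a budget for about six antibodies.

These organoids were labelled inside matrix, which at this dose can capture more biotin than the apical surface.

1. Image HRP and biotin together, including the gel, because enrichment over controls cannot demonstrate proximity.
2. Decrease substrate towards 10 µM, or reaction time towards 15 seconds, until biotin follows HRP. Producing fewer radicals keeps labelling local. Judge by eye and intensity profile, as these amounts are extrapolated from fly tissue.
3. Repeat for each preparation and compartment, since the right dose varies.
4. Shortlist only from samples labelled under validated conditions, or you may buy antibodies against basal proteins.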